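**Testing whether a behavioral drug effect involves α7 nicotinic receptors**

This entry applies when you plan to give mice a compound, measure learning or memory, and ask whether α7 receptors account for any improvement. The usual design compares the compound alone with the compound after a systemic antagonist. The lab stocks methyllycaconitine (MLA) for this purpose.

1. Consider brain occupancy before dosing. MLA is potent in vitro, but limited evidence indicates that 10 mg/kg occupies only about a sixth of mouse brain α7, which could leave an α7 drug working.

2. Verify your regimen, because MLA outcomes are inconsistent across laboratories. Compare vehicle, a known selective α7 agonist, and agonist plus blocker, using your own route, timing and task. If the agonist's benefit persists, the regimen cannot rule out α7.

3. For new work, consider a blocker selected by measured occupancy. NS-6740 occupies nearly all brain α7 at 10 mg/kg subcutaneously. Injected 10 minutes before BMS-933043 (0.3 mg/kg subcutaneously) and 40 minutes before training, it blocks that agonist's 24-hour object recognition benefit in male C57Bl/6 mice. Other conditions may differ, so repeat step 2.

4. Run the blocker alone, ideally where untreated mice remember well, since general impairment can imitate a specific block.

5. Count a properly controlled block, including one by MLA, as support for α7. Log a failure to block as inconclusive unless step 2 succeeded.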